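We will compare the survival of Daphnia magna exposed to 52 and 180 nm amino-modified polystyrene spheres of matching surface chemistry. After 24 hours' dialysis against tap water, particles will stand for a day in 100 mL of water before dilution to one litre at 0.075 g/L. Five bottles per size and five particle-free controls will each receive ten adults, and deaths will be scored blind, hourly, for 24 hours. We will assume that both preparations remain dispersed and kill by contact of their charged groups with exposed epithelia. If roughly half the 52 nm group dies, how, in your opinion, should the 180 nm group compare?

From the moment a Daphnia enters the bottle, her limbs sweep the suspension over her thin respiratory and ion-transporting surfaces. Positively charged spheres diffuse to these negatively charged surfaces and stick, and within minutes she is swallowing some too. Dialysis should have removed most soluble preservative, and on your assumption the day of standing leaves the particles dispersed. Over the following hours she therefore accumulates contacts with the sizes you intended, and ten animals will hardly deplete 75 mg of material.

Equal mass does give her unequal exposure. At 180 nm she meets about 41 times fewer particles and 3.5 times less charged surface, roughly 2.4 against 8.2 square metres per litre. Each sphere also diffuses about 3.5 times more slowly. That is large enough to change survival, but under your contact mechanism it is part of how size matters at equal mass. It would mislead only if you claimed that small spheres are more toxic per unit area, which would need an additional 180 nm group at about 0.26 g/L.

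Could her feeding reverse the order by collecting the larger spheres more efficiently? Both sizes are below her usual filter mesh of a few tenths of a micrometre, although 180 nm is closer to it. Any capture advantage would have to make up the 3.5-fold deficit in area, and what she swallows then meets the peritrophic membrane, which hinders larger particles more. A reversal is therefore unlikely.

I would expect clearly fewer and later deaths with 180 nm spheres, probably few or none by 24 hours and close to the controls. If the small spheres kill only half the animals, less than a third of that surface dose should leave most below lethal injury. The exact figure depends on the steepness of the dose response, so it cannot be obtained simply by dividing 50% by 3.5.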